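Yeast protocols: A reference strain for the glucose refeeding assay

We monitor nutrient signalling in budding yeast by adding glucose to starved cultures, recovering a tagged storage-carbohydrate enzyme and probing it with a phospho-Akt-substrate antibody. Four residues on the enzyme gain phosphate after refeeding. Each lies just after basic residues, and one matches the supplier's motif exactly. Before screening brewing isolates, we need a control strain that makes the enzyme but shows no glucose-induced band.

Changing only the exact match is the standard shortcut, but it is unlikely to give a negative strain. Glucose activates yeast PKA, and this antibody can detect PKA-type sites that have no arginine at −5. The other three residues may sustain the band.

1. Construct the quadruple alanine allele as well as singles and intermediate combinations, since any of the four sites could contribute.

2. Sample each strain and its parent before and after glucose. Quench immediately, because handling changes phosphorylation quickly.

3. Divide phospho-signal by total recovered enzyme, so that an unstable mutant does not look negative.

4. Divide each mutant's refed-minus-starved value by the parent's. Choose an allele whose induction is at background. If all still respond, seek basic sites missed during mapping.

5. Assay enzyme activity to check that the chosen protein remains functional.

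6. Describe the screen's readout as phosphorylation within this set of sites, because neither individual contributions nor the kinase have been established.

The expectation rests on limited mutant evidence from another protein, so let your own panel decide the allele.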